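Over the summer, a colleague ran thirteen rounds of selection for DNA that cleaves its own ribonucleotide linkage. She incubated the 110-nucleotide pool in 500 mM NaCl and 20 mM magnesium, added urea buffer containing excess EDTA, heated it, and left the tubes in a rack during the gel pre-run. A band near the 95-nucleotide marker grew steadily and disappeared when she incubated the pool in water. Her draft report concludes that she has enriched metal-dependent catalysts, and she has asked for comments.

The conclusion is premature, because nothing yet shows a broken strand. EDTA captured the magnesium but left the sodium, and the pause in the rack could have undone the heating. Under those conditions, some guanine-rich strands refold in minutes and run ahead of their true length even through urea. They would accumulate over rounds and lose their fast band in water, just as catalysts would.

She should label the pool differently on each side of the linkage. Real cleavage will give separate 95- and 15-nucleotide fragments, each carrying one label. Both labels in the fast band, with no small fragment, would indicate folding. Too little is known about how common this is to predict her outcome.

Her workup also needs changing. After quenching with twice as much EDTA as magnesium, she should ethanol-precipitate, wash with 70% ethanol, and use 7 M urea and EDTA loading buffer with no salt added. The pre-run should finish first, so that samples go directly from five minutes at 90 °C into the wells. If the pool mostly folds, she should resume from an early frozen round with this handling.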